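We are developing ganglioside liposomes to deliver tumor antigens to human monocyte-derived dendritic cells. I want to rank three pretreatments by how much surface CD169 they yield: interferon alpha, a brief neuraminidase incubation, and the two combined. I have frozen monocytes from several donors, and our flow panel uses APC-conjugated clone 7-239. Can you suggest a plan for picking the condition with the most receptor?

Add clone 7D2 and base your provisional ranking on it. Interferon can induce CD169, whereas neuraminidase can expose existing molecules that the cell's sialic acids were masking. Even with its nanomolar affinity, 7-239 responds to both changes and could falsely favor your enzyme groups. Desialylation affects 7D2 much less, although both clones block ligand binding.

For each donor, divide interferon-treated and unstimulated cultures into enzyme and buffer portions. Verify that digestion lowers MAL-II staining. Titrate the antibodies on digested and undigested cells, and never combine them in one tube.

Within each pair, calculate enzyme-to-buffer fold changes from background-corrected medians. A repeatable 7-239 increase with nearly flat 7D2 means that access improved. That could still help delivery, so measure liposome binding separately, with and without CD169 blockade, and do not normalize it to 7-239.

This pattern comes from an overexpressing mouse line, and your primary cells may show little masking. Check the ranking by surface biotinylation and immunoblotting, particularly if digestion strongly raises both stains.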